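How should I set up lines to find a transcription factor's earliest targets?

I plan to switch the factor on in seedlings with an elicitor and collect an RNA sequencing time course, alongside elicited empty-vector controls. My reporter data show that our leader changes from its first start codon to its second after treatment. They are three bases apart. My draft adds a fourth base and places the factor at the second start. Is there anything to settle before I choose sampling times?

Rebuild the junction with both a strong Kozak context at the first start and about 15 extra nucleotides between the starts. Keep your added base, giving a gap of 19. Use an adenine-rich context with a purine at −3, and try five histidine codons as the spacer.

In your draft, ribosomes that miss the first start will make the factor throughout growth. Its targets could already be active at time zero, and no sampling schedule would repair that. Context or spacing alone may leave some expression. Together they can suppress it while still permitting induction, even without the original coding region.

Use the complete leader, and make sure the junction contains no additional start or decoy-frame stop before the factor. This has been established for only one leader, so compare mock and elicited versions of your draft, each single change and the combination, with in-frame positive controls. Choose stable lines with a clean resting immunoblot and rising protein from unchanged mRNA. Then schedule sampling around the protein's first appearance.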